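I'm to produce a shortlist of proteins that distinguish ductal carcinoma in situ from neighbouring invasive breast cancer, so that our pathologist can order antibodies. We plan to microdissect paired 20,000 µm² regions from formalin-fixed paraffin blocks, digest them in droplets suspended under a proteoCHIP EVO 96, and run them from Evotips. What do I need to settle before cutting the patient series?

I can't shortlist a protein we never identify, so the droplet recipe comes before the statistics. The customary low-input additive, dodecyl maltoside (DDM), works against me here. With this tissue and workflow, as little as 0.02% lowers protein and peptide totals, which would leave me fewer candidates.

I'll use 13 µL of 25 mM triethylammonium bicarbonate per region, with no DDM in either the buffer or the trypsin/Lys-C. Adding it after decrosslinking doesn't avoid the loss.

Surface markers would suit the pathologist, and DDM does slightly raise the share of membrane and extracellular proteins. But a bigger fraction of a shorter list needn't contain more of them, so I'll judge by counts.

Because other groups' results are mixed, I'll first use a spare block for one batch of five matched regions each at zero and 0.02% DDM, with a separate search for each condition. The patient series goes ahead without detergent unless DDM adds more usable candidates than the spread between replicates can explain.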